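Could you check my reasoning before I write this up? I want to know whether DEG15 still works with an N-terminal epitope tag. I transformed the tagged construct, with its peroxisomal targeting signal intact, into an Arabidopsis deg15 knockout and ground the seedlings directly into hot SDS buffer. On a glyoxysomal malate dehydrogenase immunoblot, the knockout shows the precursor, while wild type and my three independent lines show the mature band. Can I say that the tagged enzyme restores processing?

Yes, you can read this as ordinary complementation. Mature malate dehydrogenase is misleading when the precursor meets an enzyme preparation in a tube, because its junction is easily cut even by general proteases. Your cleavage took place inside seedlings, where processing of this protein depends on DEG15. The precursor in your knockout lane confirms that other proteases are not doing the job, either in the tissue or during extraction.

I would finish the work as follows.

1. Run wild type, the knockout and all three lines on one gel, using seedlings of the same age grown together.
2. Load equal amounts of protein and show a loading control.
3. Probe for the tag to document that the fusion protein accumulates in each line.
4. If you want a number, divide the mature signal by the sum of the mature and precursor signals, using unsaturated exposures from independent sowings.

Then report that tagged DEG15 restores malate dehydrogenase processing in the knockout. You do not need an assay with purified enzyme to support that statement.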